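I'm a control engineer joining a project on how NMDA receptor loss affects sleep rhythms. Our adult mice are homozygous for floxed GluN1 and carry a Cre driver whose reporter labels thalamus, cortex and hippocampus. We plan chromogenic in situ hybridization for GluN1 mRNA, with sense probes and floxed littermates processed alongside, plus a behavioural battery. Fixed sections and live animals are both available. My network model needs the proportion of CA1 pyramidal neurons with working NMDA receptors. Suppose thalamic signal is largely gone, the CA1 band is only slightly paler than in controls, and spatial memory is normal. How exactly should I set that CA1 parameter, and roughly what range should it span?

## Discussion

It is tempting to read a slightly paler band as perhaps 80 or 90% of neurons retaining receptors. That requires darkness to scale with the number of expressing cells. Chromogenic hybridization is mainly a way of showing where a transcript is, and its enzymatic precipitate saturates. CA1 has abundant GluN1 message and tightly stacked cell bodies, so positive neurons can hide many negative neighbours. The thalamus is less densely packed, making loss easier to see.

Could the probe be detecting a useless remnant of the deleted gene's transcript? The vanished thalamic signal makes that unlikely. Sense probes address background and littermates address processing differences, but neither makes the scale linear. The reporter cannot supply your number either, because it can switch on without both GluN1 copies being deleted.

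Normal spatial memory seems reassuring, but the remaining neurons may support the task, and some spatial learning survives extensive hippocampal NMDA receptor loss. Your observations therefore fit both a nearly intact CA1 and a mosaic in which half or more of the cells lack receptors. I am confident that they cannot separate those cases, and I would treat substantial loss as a live possibility.

Since you have live animals, measure the quantity directly. Have someone patch CA1 pyramidal neurons in adult slices, chosen without regard to reporter, and record synaptic AMPA currents at negative voltage and NMDA currents at +40 mV with inhibition blocked. Floxed littermates will define a normal response. Set your parameter to the fraction of cells with an AMPA response that also show a clear NMDA component. About fifty cells across five or six mice gives roughly 14 percentage points of uncertainty either way, more if animals differ.

Until then, sweep from about 0.2 to 1.0, using 0.5 only as a placeholder. That range is my judgement, and I would not fix the value near 0.9.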